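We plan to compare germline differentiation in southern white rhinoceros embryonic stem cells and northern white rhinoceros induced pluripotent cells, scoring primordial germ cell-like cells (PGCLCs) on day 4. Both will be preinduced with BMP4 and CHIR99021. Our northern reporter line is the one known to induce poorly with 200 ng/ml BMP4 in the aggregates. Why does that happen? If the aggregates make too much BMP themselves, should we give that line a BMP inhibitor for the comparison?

The cause is unknown. Preinduction may supply all the BMP needed, or the aggregates may make their own, but neither has been shown.

You can still derive the choice from how the measurement arises. A day 4 percentage reflects the line, its preinduction and its aggregate medium together. In your northern line it falls as aggregate BMP4 rises, and omission gives up to about 40%. The southern cells induce well at 200 ng/ml. Comparing them only at that dose would therefore make a dose response look like a weak capacity for germline differentiation.

Omission removes only the BMP4 you add. An inhibitor would also block any remaining BMP signaling, which the cells might need, so success with omission does not justify it.

Split one preinduced batch of each line among zero, intermediate and 200 ng/ml aggregate BMP4. Record PGCLC percentage and yield, which is the positive fraction times live cells per aggregate. Set reporter gates on undifferentiated and reporter-free cells, never on BMP4-free aggregates. Leave out the inhibitor, and compare the lines at each one's best dose.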